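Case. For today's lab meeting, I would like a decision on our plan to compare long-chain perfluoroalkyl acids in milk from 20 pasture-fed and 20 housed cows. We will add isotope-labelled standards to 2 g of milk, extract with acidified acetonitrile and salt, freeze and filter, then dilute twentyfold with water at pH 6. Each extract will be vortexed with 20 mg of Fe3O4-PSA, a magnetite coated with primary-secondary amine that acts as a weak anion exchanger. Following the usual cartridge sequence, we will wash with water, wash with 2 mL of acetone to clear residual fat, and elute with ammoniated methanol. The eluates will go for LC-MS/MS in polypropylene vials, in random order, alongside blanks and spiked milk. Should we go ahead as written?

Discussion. The method depends on the analytes staying on 20 mg of particles until elution. At an assumed 0.1–1 mmol of amine per gram, that provides 2–20 µmol of sites. The perfluoroalkyl acids, at picomole levels, cannot saturate them, but the reagents might.

If extraction uses about 10 mL of acetonitrile with 1% acid, it introduces roughly 2 mmol of acid, at least a hundred times the site count. Dilution lowers the concentration without removing any, and unbuffered water will not hold pH 6. This need not prevent loading, because the amines stay protonated and long fluorinated chains favour the surface in 95% water. It does mean that capture could owe much to hydrophobic association, which an organic wash removes.

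The acetone is the larger concern. Two millilitres is about 27 mmol, over a thousandfold excess over the amines. Cartridges that tolerate organic washes typically carry tertiary or piperazine amines on a polymer. PSA carries a primary amine, which is known to condense with acetone to form an imine, and its neighbouring secondary amine allows ring closure. The products are weaker bases. Protonation and residual water slow this reaction, but the water wash removes excess acid, and nearly neat acetone both drives condensation and dissolves long-chain analytes well. How far it proceeds during a brief wash is uncertain, yet both chemical change and simple desorption would send analyte into the discarded liquid.

Labelled standards would correct a moderate loss, but cannot restore a vanished signal. With milk concentrations often around tens of nanograms per litre or less, 2 g supplies only tens of picograms. Heavy loss could leave both herds below detection while a generously spiked control still gives an acceptable ratio. Polypropylene, randomisation and blanks are appropriate but do not address this.

The plan should not proceed as written, since wash loss is a substantial, though unproven, risk. Omit the acetone and rely on freezing and filtration for fat removal. Before committing the 40 samples, confirm adequate absolute recovery from low-level spiked milk against extracts spiked after elution.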